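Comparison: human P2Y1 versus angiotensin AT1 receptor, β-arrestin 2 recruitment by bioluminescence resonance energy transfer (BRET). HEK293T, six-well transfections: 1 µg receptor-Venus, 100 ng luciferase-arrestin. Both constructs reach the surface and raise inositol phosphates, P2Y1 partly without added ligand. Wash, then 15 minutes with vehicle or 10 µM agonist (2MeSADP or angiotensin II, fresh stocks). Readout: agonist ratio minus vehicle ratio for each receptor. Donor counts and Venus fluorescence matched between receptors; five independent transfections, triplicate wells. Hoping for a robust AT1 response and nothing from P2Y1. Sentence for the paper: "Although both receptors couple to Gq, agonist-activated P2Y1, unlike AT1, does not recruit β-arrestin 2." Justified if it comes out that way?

The sentence claims that active P2Y1 does not recruit arrestin, whereas the readout measures the extra recruitment caused by added agonist. These are equivalent only if vehicle wells represent resting receptor.

Several explanations for a false negative are already covered. Surface delivery and inositol phosphate production show functional receptors, matched donor and Venus signals exclude a gross expression difference, and fresh 2MeSADP at 10 µM should be saturating. An AT1 response would validate the arrestin reporter.

The vehicle condition is less secure, because P2Y1 already signals without added ligand. Subtraction suits AT1, whose agonist these cells are not expected to supply in meaningful amounts. HEK293T cells, however, release ATP and generate ADP, the natural P2Y1 agonist. Washing does not settle this, since the disturbance itself provokes release, which can continue during the incubation. Intrinsic activity of overexpressed receptor could also contribute.

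Partial basal signalling might seem to leave room for an arrestin response. But the transfection uses ten times more receptor plasmid than arrestin plasmid, so the donor is probably limiting, and a modest active fraction of receptors could engage most of the recruitable arrestin. Prolonged stimulation could also have moved those complexes inside the cell. Vehicle and agonist wells would then give similarly high ratios, and their difference would be zero for a receptor that recruits well. Matched expression and five transfections would only make that zero reproducible.

The two explanations separate when basal activity is suppressed. Existing recruitment predicts a falling baseline and, if released nucleotide is responsible, a restored agonist response. Absent recruitment predicts neither.

The sentence is therefore not justified by the planned result alone. The experiment should include P2Y1 cells kept in apyrase during expression and washed just before stimulation, plus parallel wells maintained in the antagonist MRS2500 to define the inactive baseline, with unsubtracted ratios reported. Only if basal signalling falls and agonist BRET still does not exceed that baseline should the paper state that no recruitment was detected.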